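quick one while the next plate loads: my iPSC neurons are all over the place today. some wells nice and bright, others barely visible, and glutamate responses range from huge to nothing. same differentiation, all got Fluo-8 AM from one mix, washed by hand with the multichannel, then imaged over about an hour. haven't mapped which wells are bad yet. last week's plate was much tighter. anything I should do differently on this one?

My best bet is uneven washing, which can lift neurons and leave different volumes behind, changing the glutamate dose. On this plate, do three gentle half-volume exchanges against the wall, with tips firmly seated, and finish at equal volumes.

Before that, check a few dim wells from the last plate in brightfield and jot down their positions. Missing cells suggest wash damage, while bad wells following one tip implicate the multichannel. Intact cells getting dimmer in imaging order suggest dye leakage or time on the stage.

If it's timing, image this plate faster and stagger loading next time. Either way, use HEPES-buffered saline if there's no CO2, alternate between conditions, and put glutamate controls first and last to reveal any drift.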